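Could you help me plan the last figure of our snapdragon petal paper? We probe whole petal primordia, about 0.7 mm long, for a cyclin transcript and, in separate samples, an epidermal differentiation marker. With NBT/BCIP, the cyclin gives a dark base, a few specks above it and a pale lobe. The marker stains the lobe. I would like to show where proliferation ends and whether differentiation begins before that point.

Those few specks above the dark base matter most. They suggest that expression thins out into isolated cells, which a colour reaction can miss. If more lie in the lobe, you would end the cyclin domain too early and underestimate its overlap with the marker.

Keep your separate samples, use DIG probes, and switch to tyramide amplification. After the stringency washes, quench with hydrogen peroxide and block. Apply mouse anti-DIG followed by a peroxidase-linked anti-mouse antibody, with washes after both, and deposit Alexa Fluor 488 tyramide under conditions that leave sense controls empty. Give the petals two days in ClearSee plus 1% Calcofluor White, then take confocal stacks that include the whole lobe.

Mark cells containing clustered dots, check their layer in orthogonal views, and express their positions as fractions of petal length. Your figure should overlay the two distributions for petals of matching size.

My concern comes from limited experience with SPCH in leaves, so stain some sibling petals the old way to see whether it applies to your cyclin.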